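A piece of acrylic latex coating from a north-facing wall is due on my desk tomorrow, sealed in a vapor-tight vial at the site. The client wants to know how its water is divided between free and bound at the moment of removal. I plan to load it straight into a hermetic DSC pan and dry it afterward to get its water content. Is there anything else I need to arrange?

Freezing peaks come from whatever water a film holds when it is scanned. That is why dried acrylic latex film, wetted just beforehand, lacks the −45 °C bound water peak it shows after a week underwater. If I were asked what this coating can bind, I'd soak it for that week and report the duration. But the client wants its condition on removal, and soaking would change that water content. I'll seal and weigh it quickly, cool it to −60 °C, and report it as received.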